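Can an experiment tamper with its own witness?

A fluorescent protein is supposed to testify to a gene's activity. Yet yeast exposed to mating pheromone can build up more of it, by an unknown route, even when that gene is not specifically activated.

Cleavage of a tagged protein is supposed to testify to membrane recycling. Yet DTT, which provokes recycling in yeast, probably also impedes cleavage, making a strong response look modest. Either way, the evidence depends on a step exposed to the treatment.

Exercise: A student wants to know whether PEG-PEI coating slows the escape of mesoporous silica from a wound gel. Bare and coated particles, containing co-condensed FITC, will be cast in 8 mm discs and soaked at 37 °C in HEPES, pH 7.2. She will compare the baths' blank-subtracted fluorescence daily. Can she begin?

Solution: Her treatment has access to her reporter, so it can alter the reading independently of release. The coating takes the place of pheromone or DTT, and light emission is the exposed step. As with DTT, the error runs low, and identical release would look like prolonged retention.

She should first change the assay. Although a cationic surface suggests brighter fluorescein, adsorbed PEG-PEI can leave only a fifth to a twentieth of the signal, for reasons not yet established. She should measure both formulations' brightness at matched silica concentration, then dissolve bath samples overnight in 1 M NaOH. Each formulation needs standards from its own loading suspension, digested in the same medium and read alongside at 490/520 nm.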